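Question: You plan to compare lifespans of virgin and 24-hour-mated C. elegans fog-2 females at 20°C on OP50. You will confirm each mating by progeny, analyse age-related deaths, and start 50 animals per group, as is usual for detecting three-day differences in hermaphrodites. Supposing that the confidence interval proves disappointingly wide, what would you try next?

Model answer: Failed mating is the obvious suspect, but the progeny check excludes it.

The sample size, though, was imported from another type of subject, and imported designs predict the yield of their original material. Sequencing budgets based on a culture-adapted virus likewise leave field isolates short of reads. Here, 50 animals promise about 46 deaths but may deliver 22, hiding a real effect.

I would first sort the exclusions by cause and group, since results differ between laboratories. Over half of virgins can undergo vulval rupture, with very little desiccation, whereas mated females rarely rupture but can lose half to internal hatching. If my tally agreed, I would assume 40–45% retention and repeat with 100–135 per group. Because the groups lose different animals, I would also compare them with both events scored as deaths.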